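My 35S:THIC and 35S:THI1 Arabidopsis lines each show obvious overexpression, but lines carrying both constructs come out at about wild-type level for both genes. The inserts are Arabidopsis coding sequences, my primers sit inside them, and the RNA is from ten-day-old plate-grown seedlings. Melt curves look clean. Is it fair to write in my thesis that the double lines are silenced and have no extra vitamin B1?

Neither claim follows from those data. For now, write: "Total transcripts were near wild type. The transgenes may be active and thiamin substantially elevated, pending measurement."

Single-gene lines usually gain little vitamin. With both genes, free thiamin can climb more than tenfold while native expression apparently falls, so primers that see both copies register no change. THIC has a riboswitch that responds to thiamin pyrophosphate (TPP). THI1 has none, yet it can drop too, so its flat total is no proof of silencing either.

To settle it, design primers for a transcribed stretch unique to each construct, and verify that wild type is blank. Scale these signals to a weak confirmed overexpressor. Don't subtract them from your totals, which use a different scale. Native repression is still an inference, which you can test with native-only untranslated region primers.

From the same plates and harvest time, measure thiamin, its monophosphate and TPP individually by LC–MS/MS. Give free thiamin and total B1 separately. Silencing becomes a reasonable reading when transgene RNA is absent and the chemistry looks like wild type.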